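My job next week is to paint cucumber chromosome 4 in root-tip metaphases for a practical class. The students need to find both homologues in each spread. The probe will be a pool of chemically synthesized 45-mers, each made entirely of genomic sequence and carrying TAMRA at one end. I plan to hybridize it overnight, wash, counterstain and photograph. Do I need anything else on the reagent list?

I will hybridize the labelled pool just as it comes. The choice of secondary oligos matters when a cucumber paint is a double-stranded PCR product with two artificial flanks. There, using both flank sequences and both complements paints more brightly than using one secondary per flank. My 45-mers are wholly genomic, so they have no flanks for a secondary to bind, whatever its orientation or dose. Their signal comes from the dye they already carry. The reagent list is complete, and I will go ahead with the usual overnight hybridization, washes and counterstain.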